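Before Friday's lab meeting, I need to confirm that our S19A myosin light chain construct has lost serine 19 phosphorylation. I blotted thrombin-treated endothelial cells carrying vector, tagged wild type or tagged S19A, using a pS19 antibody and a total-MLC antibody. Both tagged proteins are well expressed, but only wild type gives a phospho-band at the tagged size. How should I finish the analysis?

A quick reading would wrongly credit S19A with two phosphates if it rested on a band from the pT18+pS19 antibody #3674, which also detects that mutant phosphorylated only at T18. You probed for pS19, so that problem does not arise, and your blank lane means what it appears to mean.

Subtract background, divide each tagged pS19 signal by its tagged total-MLC signal, and confirm the result in independent lysates. Show the vector lane alongside, and report that serine 19 phosphorylation is present in wild type and undetectable in S19A.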